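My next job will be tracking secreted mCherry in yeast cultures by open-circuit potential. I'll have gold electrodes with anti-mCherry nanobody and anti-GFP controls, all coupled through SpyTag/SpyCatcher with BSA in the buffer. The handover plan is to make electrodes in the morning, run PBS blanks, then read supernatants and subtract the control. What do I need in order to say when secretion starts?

I'll soak both electrode types overnight first, at 4 °C in 10 nM lysozyme in 1× PBS, so coupling moves a day earlier. Nontarget proteins drive fresh anti-GFP controls upward despite BSA and washing. After subtraction I could mistake that for early secretion, and my PBS blanks would never warn me.

The soak damps this shift while sensors still respond. That's known for buffer rather than culture broth, so I'll include supernatant from yeast lacking mCherry and plot each electrode separately before assigning a start time.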